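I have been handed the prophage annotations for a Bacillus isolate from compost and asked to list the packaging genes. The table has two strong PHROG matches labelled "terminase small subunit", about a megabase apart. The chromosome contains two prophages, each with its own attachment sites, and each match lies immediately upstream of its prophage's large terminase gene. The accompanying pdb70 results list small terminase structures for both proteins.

Do two small subunits give me a reason to doubt either name? They would within a single phage genome, where I expect one. I remember that phrog_800 carries this label in the September 2021 release, although in Kuttervirus it lies far from the real terminase pair, has nucleotide metabolism genes for neighbors and matches deoxynucleoside kinase structures. With that combination I would override even an excellent family match, because the E-value does not test the family's name.

But I should count roles per phage, and this chromosome holds two prophages. Each has exactly one small subunit, next to its own large subunit. The megabase between the matches is simply the distance between separate elements. There is no duplicated role to explain, and the structural results agree with both the labels and the gene order.

I will therefore keep both annotations. My list will have one small and large terminase pair under each prophage, with coordinates, family identifiers and the database release. I will mark the functions as predicted, as I normally do, and send it back.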